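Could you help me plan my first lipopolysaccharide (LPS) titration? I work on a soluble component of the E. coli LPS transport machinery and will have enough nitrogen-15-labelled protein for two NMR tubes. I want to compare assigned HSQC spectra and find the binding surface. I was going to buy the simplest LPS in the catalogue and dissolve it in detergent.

Use purified smooth LPS, the kind bearing O-antigen, in detergent-free buffer. Soluble E. coli LPS transport proteins show small, mappable shifts with it at 0.8 mg/mL. The simpler rough forms can show no binding even in detergent, so your plan could spend both samples missing a real interaction. Laboratory-purified O157:H7 LPS works, but equivalent mapping with catalogue preparations is not established.

Record both tubes without LPS. Bring one to about 0.1 mg/mL and give the other an equal volume of buffer, keeping the additions matched throughout.

Before each further dose, calculate I/I₀, each peak's intensity divided by its starting value. This is a precaution, as some sugar- or membrane-binding proteins lose signals over entire domains. Should yours do so, report the domain, and don't count on a lower dose to reveal a site.

While intensities hold, work up to 0.8 mg/mL. Smooth LPS still aggregates, so don't expect saturation or fit a Kd to the total added. Select shifts above two standard deviations, even if they are only 0.02 ppm, and take their clusters as your candidate surface.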